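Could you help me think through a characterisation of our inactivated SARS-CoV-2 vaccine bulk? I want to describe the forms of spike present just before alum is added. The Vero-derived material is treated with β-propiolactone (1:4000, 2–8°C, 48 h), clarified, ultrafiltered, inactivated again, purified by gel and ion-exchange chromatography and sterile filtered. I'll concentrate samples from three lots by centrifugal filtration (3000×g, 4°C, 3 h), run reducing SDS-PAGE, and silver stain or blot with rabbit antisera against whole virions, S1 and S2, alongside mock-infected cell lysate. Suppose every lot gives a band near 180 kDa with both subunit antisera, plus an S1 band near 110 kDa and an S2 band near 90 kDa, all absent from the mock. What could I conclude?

Reducing SDS-PAGE with immunoblotting works best on proteins that dissolve in SDS, separate into chains and retain linear epitopes. The unusual feature here is exposure to β-propiolactone, which modifies nucleophilic side chains and could weaken epitopes or produce some cross-linking. However, its adducts are small, polyclonal antisera tolerate the loss of individual epitopes, and discrete bands with the expected reactivities show that the method is working. Heavy glycosylation explains why the apparent masses exceed those calculated from sequence.

Cleavage during manufacture also deserves consideration. Spike could be cut by furin in the cells or by proteases during harvest and purification, and the gel cannot distinguish these. That would matter for a claim about native virions, but the stated subject is the bulk just before alum addition. Anything that happened during manufacture is properly part of that material.

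Only changes after sampling could mislead, chiefly during the three-hour concentration. To create the pattern, a protease would have to survive two chromatography steps and cut a substantial share of spike near the S1/S2 junction at 4°C. That is unlikely, and an unconcentrated aliquot placed directly in sample buffer would check it easily. Losses on the filter might alter proportions but would not generate these bands.

The supported conclusion is that all three lots contain both uncleaved, full-length spike, near 180 kDa, and spike cleaved at or near the S1/S2 boundary, giving S1 near 110 kDa and S2 near 90 kDa. The reciprocal antiserum reactions and blank mock support those assignments, and the lots are qualitatively consistent. The blots do not establish when cleavage occurred, whether S1 remains attached to particles, or whether spike is prefusion or postfusion. Intensities obtained with different antisera should not be compared to calculate a cleaved fraction.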